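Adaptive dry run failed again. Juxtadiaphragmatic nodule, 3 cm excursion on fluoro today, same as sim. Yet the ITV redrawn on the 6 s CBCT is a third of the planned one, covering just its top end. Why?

Most likely the CBCT is showing you only end-exhale. The nodule lingers at the top of its path, and a 6 s scan catches just one or two breaths, so the brief inhale positions appear in few projections and reconstruct as faint streaks. With large travel, the contour can collapse to little more than the nodule itself, even when a whole breath is captured, and still look convincingly dense. How much travel that takes in patients is uncertain. With slow breathing or a pause, inhale may be missed entirely. The blurred diaphragm can also hide the lower part of the path. Since fluoro still shows 3 cm, don't adapt to the smaller ITV.

To tell these apart, check the breathing trace during beam-on, or follow the diaphragm through the raw projections. If it never descends fully, the scan missed inhale. If it does, look for a faint inferior tail on a coronal lung window and compare with the 4DCT average. A contour close to the exhale GTV in size and position supports collapse.

For the next run, copy the planned ITV rigidly and adapt only the organs at risk. After a bony match, align the visible nodule with the exhale-phase GTV. Centring it in the ITV could introduce an error of up to about 15 mm.

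Use 4D CBCT if available, or a scan of about 60 s, which should restore much of the envelope but can still underestimate the inferior extent. With this much motion, I'd also consider replanning in breath-hold, which suits a 6 s scan well. Exhale gating or abdominal compression are the fallbacks if the patient can't hold reproducibly.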